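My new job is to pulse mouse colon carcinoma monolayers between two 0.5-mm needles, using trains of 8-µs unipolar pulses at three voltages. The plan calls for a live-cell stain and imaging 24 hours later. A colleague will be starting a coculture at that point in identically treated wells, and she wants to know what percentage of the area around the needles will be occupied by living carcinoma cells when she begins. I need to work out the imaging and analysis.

Is there any reason to image sooner? There would be if I were converting a lesion border into a lethal field. In this kind of monolayer, propidium-stained lesions reach their maximum at 2–4 hours and can be smaller by the next day, which raises the apparent threshold. That behavior varies from lab to lab, so for a threshold I'd compare early and late borders in our own wells.

But she wants living coverage at 24 hours. Whether a cell survived in place, recovered or moved in from the edge, it counts if it is there when her coculture starts. An early image could misrepresent what she'll be working with.

The needles can stay too. Intense cathode bubbling comes with lethal unipolar trains of 100 µs or longer pulses. Thin needles are fine for bubble-free 8-µs pulses, and I'll see the tips as I work.

Here is what I'll do:

1. I'll seed replicate wells at her density and in her medium, including controls that get the needles but no pulses.
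2. I'll define one region of fixed size relative to the needle positions, large enough to contain the biggest lesion, and mark the plates so I can find it again.
3. I'll deliver each voltage to its own wells, note the times and return the plates to the incubator.
4. At 24 hours, I'll load calcein AM to label living cells, handling the wells as gently as she will, and image them all with the same settings.
5. I'll apply one segmentation rule throughout and inspect the outlines against phase-contrast images.
6. I'll calculate coverage as 100 × live-cell area ÷ region area, then give her the mean and spread for each voltage beside the controls.

I'll label the result as live-cell coverage at 24 hours and keep the next-day imaging as planned.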